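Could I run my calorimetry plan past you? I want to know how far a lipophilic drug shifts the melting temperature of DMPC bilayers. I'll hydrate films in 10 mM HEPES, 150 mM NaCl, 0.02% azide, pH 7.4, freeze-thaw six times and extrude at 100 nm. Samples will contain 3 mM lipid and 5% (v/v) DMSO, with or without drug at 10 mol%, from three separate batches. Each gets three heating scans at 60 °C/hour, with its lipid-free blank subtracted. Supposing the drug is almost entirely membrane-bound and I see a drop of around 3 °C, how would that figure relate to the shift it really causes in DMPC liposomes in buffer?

Let's follow the drug from the film to the thermogram. It could stay on the glass, lodge in the extruder or remain dissolved, and DMSO makes the water a better solvent for it. But we are supposing that it is almost entirely membrane-bound, so little is left for the solvent to take. Extrusion may lose some material, but losing drug and lipid together preserves their ratio, which is what sets the shift. We would need to lose about a third of the drug selectively to miss a third of the effect, which is unlikely for a well-incorporated compound extruded comfortably above the roughly 24 °C transition.

Next we follow the DMSO, which dehydrates the headgroups and tends to raise the melting temperature. The lipid-free blank cannot remove that effect, but our drug-free liposomes contain the same DMSO. At 5% by volume it is only about 1.3 mol% of the solvent, and should move the transition by roughly a few tenths of a degree. Only the part that differs between drug-loaded and control bilayers survives subtraction, and that should be smaller still.

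Finally, we turn heat flow into a temperature. Scanning at 1 °C per minute introduces a small lag, shared by both samples. Extruded vesicles melt more broadly than multilamellar ones, and the drug may broaden the peak further, so we should use the same definition throughout, such as the peak maximum. Drug separating out on cycling would appear as drift across the three scans. As a rough check on scale, ideal freezing-point depression with 10 mol% solute and a transition enthalpy near 24 kJ/mol gives about 3 °C.

We can therefore take the 3 °C drop as a good estimate of the real shift in 100 nm DMPC liposomes in buffer at 10 mol% drug, probably within a few tenths of a degree. The plan is sound as it stands.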